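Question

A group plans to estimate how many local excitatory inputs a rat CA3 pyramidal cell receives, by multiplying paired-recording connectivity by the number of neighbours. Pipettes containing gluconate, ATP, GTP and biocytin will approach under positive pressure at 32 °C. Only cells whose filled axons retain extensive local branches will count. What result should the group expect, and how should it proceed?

Model answer

Severed axons are the obvious worry, but the requirement for extensive local branches largely answers it.

More important is that every observation involves exposing the living structure to the measuring apparatus. Such exposure can change a specimen without obvious injury, and consistent results won't reveal it. Thus a genetic line used to label fly neurons can apparently shorten their branches, possibly through toxicity, so that many bright examples all understate normal reach.

Here the exposure is to solution expelled during approach, and the vulnerable property is transmission. Any silenced synapse will be scored as absent, and multiplication will carry the shortfall into the number of inputs.

The group may well find 1% connectivity or less, despite clean recordings. Whole-cell recording can mask these connections, possibly because of spilled ATP and GTP, whereas nucleotide-free pipettes or voltage imaging find 4–5%. The input count could therefore be severalfold too low, although that size rests on little evidence.

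The group should interleave standard and ATP/GTP-free solutions in separate slices, matching age, subregion and spacing, and test roughly 500 directions with each. It should limit pressure and monitor rundown. Until then, it should report a detection rate with the solution stated, and withhold any claim of sparse input.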